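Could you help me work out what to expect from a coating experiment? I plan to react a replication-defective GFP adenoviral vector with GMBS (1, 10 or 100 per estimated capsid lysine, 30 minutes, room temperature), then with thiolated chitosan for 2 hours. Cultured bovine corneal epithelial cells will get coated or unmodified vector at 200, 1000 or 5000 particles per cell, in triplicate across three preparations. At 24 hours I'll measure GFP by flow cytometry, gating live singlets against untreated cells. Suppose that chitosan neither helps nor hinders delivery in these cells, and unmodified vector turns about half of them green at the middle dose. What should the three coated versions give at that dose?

Let's imagine the coated vector performs badly while untreated cells and unmodified vector look fine. Neither control has met GMBS, so we would blame chitosan without having tested the attachment chemistry.

GMBS acylates lysines across the capsid, including on the fibre and penton proteins needed for entry. It removes positive charges, and its maleimide can form crosslinks that hinder uncoating. Hydrolysis will waste some reagent, so one equivalent may modify only a modest fraction, but 10 to 100 equivalents for 30 minutes could modify many sites. Some inactivation is therefore likely.

How much would we notice? Half the cells turning green corresponds to about 0.7 effective hits per cell. Halving vector activity gives about 30% green, and losing nine tenths gives about 7%, so this dose has no saturation to hide damage.

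Even with neutral chitosan, we should expect GFP to fall as GMBS rises: roughly near or somewhat below 50% at one equivalent, clearly lower at 10, and lowest, possibly near background, at 100. The exact values need measuring. We should add vector treated at each GMBS ratio and capped with cysteine, plus a mock-processed control, and judge chitosan against its matching GMBS-only sample.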